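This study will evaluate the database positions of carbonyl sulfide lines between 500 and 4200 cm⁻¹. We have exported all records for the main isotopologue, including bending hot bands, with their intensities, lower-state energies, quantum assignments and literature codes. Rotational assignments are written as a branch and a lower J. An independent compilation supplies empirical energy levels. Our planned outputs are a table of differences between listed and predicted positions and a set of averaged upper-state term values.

**Rationale.** Both outputs depend on upper J, which these records express only through the branch. A wrong branch can accompany a perfectly good position, intensity and lower state. With a rotational constant B near 0.2 cm⁻¹, misplacing J by one produces an offset of about 2BJ, or 16 cm⁻¹ at J = 40. An immediate join would report this as a position error, and averaging would blend different levels. The fault is known from only one isotopologue of another molecule in one release, so we will measure its frequency here.

**Stage 1: Sources.** We will locate the parent list from the literature codes, flag positions as empirical or calculated, and withhold incompletely assigned records.

**Stage 2: Line identity.** Everything later rests on this stage. Records will be paired with the parent on exact lower-state assignment, wavenumber within 0.005 cm⁻¹ and intensity within twofold, after conversion to a common temperature and abundance. Branch, upper J and upper parity will play no part. Repeating with narrower and wider tolerances will test uniqueness and stability.

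**Stage 3: Classification.** Each record will be counted as agreeing, differently labelled or unmatched. If mislabelling is negligible, we will use the existing labels.

**Stage 4: Repair.** Disputed lines will be assigned to the allowed empirical level, with J′ equal to J″ or J″ ± 1, that reproduces E″ + ν. The same test will cover lines whose parent is unobtainable. We will examine raw records to rule out parsing faults, amend branch and e/f parity, and archive the originals.

**Stage 5: Outputs.** Joining and grouping will use the amended labels and no wavenumber cutoff, preserving true discrepancies. Purely calculated positions will be excluded from averages. Label changes, position differences and unmatched records will have separate tables.

**Stage 6: Verification.** We will graph absolute residuals logarithmically against wavenumber before and after repair, coloured by intensity. Offsets caused by labels should disappear at all intensities. Calculated lines that remain displaced will be flagged as needing better positions.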